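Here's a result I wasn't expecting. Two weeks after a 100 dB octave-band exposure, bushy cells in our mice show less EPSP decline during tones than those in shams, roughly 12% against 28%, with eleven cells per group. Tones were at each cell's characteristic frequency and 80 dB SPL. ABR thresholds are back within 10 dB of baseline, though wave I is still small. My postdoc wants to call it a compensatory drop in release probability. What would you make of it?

My first bet is weaker drive to the synapse. Recovered thresholds with a small wave I suggest cochlear synaptopathy, so 80 dB may no longer deliver the same input. Fewer active fibres or lower firing rates could reduce the decline without any change in release probability. Your postdoc could be right, but these data don't separate the two.

Start by plotting decline against EPSP rate in the existing recordings, counting events that fail to trigger spikes. If both groups follow one curve, drive explains it. Next time, record at several levels and compare at matched input rates, since matching level above threshold doesn't guarantee that.

Then check spontaneous rates and initial EPSP sizes, because a synapse already depressed before the tone has less left to lose. Also compare characteristic frequencies and the mix of spherical and globular cells. An exposure effect should be strongest within and above the noise band. Analyse by animal too, as eleven cells may represent only a few mice.

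If the difference survives, stimulate the auditory nerve in slices at physiological temperature and calcium. Lower release probability predicts a higher paired-pulse ratio and a smaller fraction of the pool released by the first stimulus. Use 1 to 2 mM kynurenate to limit receptor saturation and desensitisation.

For now, I'd write "reduced EPSP decline during tones" and leave compensation for the discussion.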